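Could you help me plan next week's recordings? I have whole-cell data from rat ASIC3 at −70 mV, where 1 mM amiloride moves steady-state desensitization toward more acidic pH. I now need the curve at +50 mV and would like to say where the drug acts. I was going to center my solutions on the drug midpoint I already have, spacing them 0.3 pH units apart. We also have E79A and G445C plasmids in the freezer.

Change the solutions first. Expect a shift of only about 0.1 pH units at +50 mV, so borrowing your existing value could overestimate it about fivefold. Amiloride in the outer pore may obstruct desensitization, and positive voltage drives the charged drug out. This can matter even when few channels open, because it appears to bind closed and desensitized channels too.

1. Find the drug-free midpoint at +50 mV and sample around it every 0.05–0.1 units. Retain some acidic points in case the shift survives.

2. Record control and drug curves concurrently at both voltages, with identical pipette solution and calcium. The shift varies between datasets and grows considerably as calcium falls.

3. Start at pH 8, condition for 20 seconds, and test at pH 6. Include amiloride only during conditioning. Try longer conditioning too, since the drug slows equilibration.

4. Fit normalized current to 1/[1 + 10^(n(pH50 − pH))]. Let the slope n vary, because amiloride flattens the curve. Subtract the drug midpoint from the control midpoint at each voltage and compare the differences.

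5. At both voltages, also measure fractional block, the desensitization time constant, and the pH 7 to pH 6 current ratio, which roughly cancels block. Expect block to weaken while the slower decay and enhanced ratio persist. Neither of those two predicts the midpoint shift. Voltage dependence suggests a site inside the membrane field, and independence suggests one outside.

6. Characterize your mutants without drug first. E79A removes the shift but itself moves the midpoint substantially, so it may disrupt desensitization rather than binding. The pore mutant G445C needs coexpression with wild type, and should shrink the shift while sparing the baseline.

If the voltage and G445C results agree, report a pore contribution. Two voltages and a mixed channel population cannot prove a binding site or exclude others.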